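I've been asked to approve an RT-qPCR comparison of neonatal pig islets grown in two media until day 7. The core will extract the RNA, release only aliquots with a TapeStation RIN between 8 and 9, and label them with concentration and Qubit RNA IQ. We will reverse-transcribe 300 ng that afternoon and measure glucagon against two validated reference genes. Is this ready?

The IQ label makes me pause, because a stand-in measurement can stay high after the quality it represents has gone. With islets, particularly on days 0 and 1, IQ can pass badly fragmented RNA, possibly because the pieces still bind its dye. Late amplification then looks like weak expression.

For that to mislead me, damaged RNA would have to get in on the dye score alone. Here, release depends on the RNA integrity number from electrophoresis, which reveals fragmentation directly. Every aliquot will exceed the conventional threshold of 7, and both groups will sit within one unit of each other. Nothing rests on whether IQ is right.

I'll approve the plan as written. We will use 300 ng from each aliquot, run the usual no-RT and no-template controls, and compare normalized glucagon expression between the media.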